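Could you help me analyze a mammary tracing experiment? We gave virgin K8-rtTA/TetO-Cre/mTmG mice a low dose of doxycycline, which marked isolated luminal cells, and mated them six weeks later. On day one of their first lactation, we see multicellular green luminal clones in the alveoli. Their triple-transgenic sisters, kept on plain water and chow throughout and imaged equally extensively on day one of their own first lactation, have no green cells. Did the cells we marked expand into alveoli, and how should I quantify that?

Yes, you can read these clones as descendants of the cells you marked. Tracing through pregnancy becomes misleading when a driver makes new label without inducer, as K14-rtTA/TetO-Cre can in luminal cells. Your undosed sisters carry the same K8 driver, reached the same stage and parity, and stayed unlabeled, so an ordinary clonal analysis is appropriate.

1. Image comparable volumes from the virgin and lactating glands in three dimensions, since thin sections cut clones into pieces.

2. Define a clone by a fixed rule for contact or distance between green cells. Use the spacing of the starting cells to judge how often neighboring clones might merge.

3. Count the cells in each clone, confirm their identity with K8 staining, and classify the clone as ductal, alveolar, or both.

4. Summarize clone sizes and locations for each mouse, then compare the two stages using animals as replicates.

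A shift from single cells to multicellular alveolar clones supports expansion of the marked luminal cells. Because labeling was sparse, limit that conclusion to the population you sampled.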